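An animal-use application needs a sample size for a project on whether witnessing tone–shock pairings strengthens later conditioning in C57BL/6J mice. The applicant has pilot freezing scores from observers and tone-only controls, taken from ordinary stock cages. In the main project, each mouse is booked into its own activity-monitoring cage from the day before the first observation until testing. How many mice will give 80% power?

Start with how a score arises. Freezing is 100 times the seconds immobile divided by the seconds scored. During direct acquisition, controls average C and observers average C + B, where B is the benefit of watching. With standard deviation s, a two-sided 5% test needs approximately n = 16s²/B² independent animals per group.

Inserting the pilot's B assumes that housing is irrelevant. Yet isolation beginning 24 hours before observation weakens these observers' later acquisition, despite its use for increasing social motivation. If only a fraction f of the benefit survives, the requirement becomes n/f². Losing half, purely as an illustration, would quadruple it.

The pilot estimate therefore applies only if its housing is preserved. Keep observers and controls in stable groups of about four for two to four weeks, reunite them between sessions, and separate them only briefly for procedures. Postpone activity monitoring until testing ends. Then calculate n, allowing extra for correlation among cagemates.

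Evidence is too sparse to fix f, and isolation may lower C too. Estimating either change requires crossing housing with observation.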